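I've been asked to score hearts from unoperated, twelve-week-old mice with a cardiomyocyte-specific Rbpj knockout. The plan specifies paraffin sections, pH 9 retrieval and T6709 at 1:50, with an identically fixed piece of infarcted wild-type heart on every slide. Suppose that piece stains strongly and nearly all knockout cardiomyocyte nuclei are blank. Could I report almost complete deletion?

A failed staining run is what most people would fear, but the positive tissue on the same slide would dispose of that.

What bothers me is that the reagent would be proved on one biological state and trusted in another. Targets can change so that they no longer react, and then they simply fall out of the total. RNA–DNA hybrids called R-loops are undercounted this way when measured by enzyme digestion, since some resist, probably owing to a very stable fold in the displaced DNA.

The infarct has active Notch signalling, while my unoperated hearts have little. Their undeleted nuclei might be blank too, making a poor knockout look excellent.

So I couldn't report it. T6709 appears to detect RBPJ in its Notch-activated state and can miss it in resting heart. Not all labs agree, so I'll test it on unoperated control littermates beside the total-RBPJ antibody D10A4, starting the latter at 1:300 overnight at 4°C. I'll score with D10A4 once it stains control cardiomyocytes and the knockouts' non-myocytes, taking loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls).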